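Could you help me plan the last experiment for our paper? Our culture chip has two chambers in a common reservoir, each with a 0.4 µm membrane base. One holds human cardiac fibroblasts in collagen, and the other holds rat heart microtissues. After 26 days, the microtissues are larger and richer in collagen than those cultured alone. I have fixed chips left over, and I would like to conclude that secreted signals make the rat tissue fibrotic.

First establish whose cells are in those microtissues. Over weeks, fibroblasts may reach a neighboring chamber despite fine membranes and deposit collagen themselves. Evidence is limited and varies between labs, so check your own chips.

Image the microtissues before rinsing, then stain sections, including their surfaces, for a human-specific nuclear antigen. Use the fibroblast gel as the positive control and unexposed microtissues as the negative. Report the fraction of chips with human cells in the recipient, and compare effects with and without them. Until then, write that contact was not excluded.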